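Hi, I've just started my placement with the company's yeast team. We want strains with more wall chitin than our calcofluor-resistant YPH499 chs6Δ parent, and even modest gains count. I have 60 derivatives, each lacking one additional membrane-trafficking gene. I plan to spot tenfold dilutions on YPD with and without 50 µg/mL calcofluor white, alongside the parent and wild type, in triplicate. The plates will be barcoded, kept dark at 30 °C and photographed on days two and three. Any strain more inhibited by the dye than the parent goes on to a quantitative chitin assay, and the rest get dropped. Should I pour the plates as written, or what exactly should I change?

The screen uses growth inhibition as a proxy for chitin, and the logic is reasonable. Without Chs6, the synthase Chs3 is largely held inside the cell, so wall chitin falls and calcofluor does little harm. A second deletion that returns Chs3 to the surface can restore both chitin and sensitivity. Strong restoration should therefore show clearly, with wild type confirming that the dye works.

A strain could also be inhibited without gaining chitin, since trafficking defects can weaken the wall or slow growth generally. The dye-free plates account for slow growth, and the quantitative assay removes the remaining false positives. Dark incubation protects the dye, while triplicates and two photographs cover ordinary spotting and timing variation. None of this needs changing.

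The harder case is a strain that grows just like the parent. It may have gained nothing, or it may have gained chitin while staying below the level at which 50 µg/mL restricts growth. The parent is resistant, its margin of resistance is unknown, and tenfold dilutions resolve small growth differences poorly. Wild type shows only that a large increase is detectable. Nothing in the design shows that a modest one is, and replicates would simply repeat the same miss. Because negatives are discarded, the later assay cannot recover them.

A higher dose might shift the threshold, but sensitivity also depends on where chitin is deposited and on wall stress signalling, so a negative would remain ambiguous. Sixty derivatives and two controls in triplicate make 186 samples, which is manageable in batches with the assay already planned.

Do not use the plates to drop strains. Run the quantitative chitin assay on all 60 in triplicate, normalized to dry cell mass, with the parent and wild type in every batch, and select on those values. How many strains the plates would miss is unknown, but the risk of losing modest gains is substantial.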